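Leaving a reagent out removes its side effects along with its intended action. I've been reading about mast cells in marrow cultures, which bind antibodies indiscriminately, probably through their granules. A control without the identifying antibodies misses this, so the cells get assigned to the wrong lineages. Matched, irrelevant antibodies expose the stickiness.

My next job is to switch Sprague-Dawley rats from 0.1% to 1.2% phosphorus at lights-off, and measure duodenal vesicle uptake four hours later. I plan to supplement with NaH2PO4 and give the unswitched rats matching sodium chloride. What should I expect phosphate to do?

My control also omits an entire reagent, so its side effects will be scored as specific. Phosphate corresponds to antibody recognition, and acidity to stickiness. I could see uptake climb and wrongly call that phosphate sensing. Such rises occur with acidic diets but haven't been reproduced at matched pH. Other labs' findings are mixed, and acid remains only a suspect.

Sodium chloride won't reproduce the acidification from a dihydrogen salt. Unlike the antibody control, my fix goes into the treatment itself. I'll blend 41.3 g K2HPO4 with 17.7 g NaH2PO4 per kilogram, adjust this diet and the base to a slurry pH of 7.2, and balance cations. I'll check the acidic version alongside them, and attribute a rise to phosphate only if both supplements give it.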